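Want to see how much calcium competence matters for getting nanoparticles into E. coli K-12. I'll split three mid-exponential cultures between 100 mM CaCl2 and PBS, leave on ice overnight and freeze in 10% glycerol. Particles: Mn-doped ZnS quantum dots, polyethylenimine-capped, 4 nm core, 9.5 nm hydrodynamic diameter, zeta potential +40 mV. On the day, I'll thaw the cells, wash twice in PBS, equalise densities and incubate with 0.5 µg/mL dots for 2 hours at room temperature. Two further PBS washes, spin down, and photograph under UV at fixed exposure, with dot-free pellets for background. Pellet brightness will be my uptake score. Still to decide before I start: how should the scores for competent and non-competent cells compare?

Let's follow the dots into the pellet. They glow whether they are inside a cell or stuck to it. At +40 mV, polyethylenimine-coated particles will bind the negatively charged lipopolysaccharide on both sets of cells, and two PBS washes are unlikely to undo so many simultaneous contacts. Entry is much harder, since 9.5 nm far exceeds a porin's width.

Could surface binding account for the whole signal? Roughly, 0.5 µg/mL of 4 nm cores gives us a few trillion dots per mL. If we assume a billion cells per mL, that is a few thousand dots each, covering only around 5% of the surface. Both groups could therefore capture much of the dose without admitting any. Moving some bound dots inside would barely change the brightness.

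We should also consider the PBS. Phosphate and salt can aggregate these dots, letting them pellet without cells, which our dot-free background would miss. Meanwhile, the initial washes remove much of the calcium, and we have no heat shock, so any competence advantage is probably weakened.

We should therefore expect similar scores, with both pellets above background if the camera can detect this dose. Neither a tie nor a modest difference would tell us whether competence affects entry. To measure that, we need to remove or quench external dots, checking the treatment on cells exposed only briefly on ice, and include a dots-only spin. Thin-section electron microscopy with elemental identification could then confirm whether any dots are inside.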